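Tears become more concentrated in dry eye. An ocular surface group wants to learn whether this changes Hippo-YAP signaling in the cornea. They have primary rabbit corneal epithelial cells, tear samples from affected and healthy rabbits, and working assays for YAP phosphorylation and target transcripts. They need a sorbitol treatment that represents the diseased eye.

Begin with what produces the band. The ratio R = phospho-YAP / total YAP reflects opposing inputs. Mild hyperosmolarity engages OXSR1, downstream of the osmosensor WNK, which restrains Hippo kinases through RhoB and F-actin. Thus R falls at about 0.1 M sorbitol. At the customary 0.2 M or more, LATS is activated and R rises, even though NLK can briefly send YAP into the nucleus.

Since the change in R switches sign, a strong dose cannot be scaled down to predict a weak one. The procedure follows from that.

1. Measure affected and healthy tears by osmometry at several disease stages.

2. Convert the difference into a dose. Sorbitol does not dissociate, so added sorbitol in mM ≈ affected minus healthy osmolality in mOsm/kg. Mouse colon regenerating after dextran sulfate sodium gains about 100 mOsm/kg and needs just 0.1 M. Tears need their own figure.

3. Calculate the addition. For a molar target C, a well volume V and a 1 M stock made in medium, add V × C / (1 − C). For 0.1 M and 2 mL, this is 222 µL. Controls receive equal plain medium.

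4. Lyse at 20 minutes and calculate R for S127 and S381. Activation predicts lower ratios together with more CTGF and CYR61 mRNA. Doubling the dose to improve a weak signal could invert it.

5. Find the sign change with 0, 0.05, 0.1, 0.2 and 0.4 M, plus the tear-derived dose, holding density and time fixed. The top dose should raise R. Vary time separately.

6. Test the cause. Deleting OXSR1 should eliminate the fall and the gene induction, while depleting NLK should preserve the fall.

The premise rests on limited evidence from transformed human lines, and other laboratories' results are mixed. The crossover probably lies between 0.1 and 0.2 M, but step 5 must establish whether rabbit cornea has one.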